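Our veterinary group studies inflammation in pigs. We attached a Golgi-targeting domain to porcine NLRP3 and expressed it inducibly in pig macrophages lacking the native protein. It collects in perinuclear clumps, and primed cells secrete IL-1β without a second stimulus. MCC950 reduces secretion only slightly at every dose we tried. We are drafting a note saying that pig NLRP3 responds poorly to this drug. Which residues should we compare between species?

Before comparing residues, test MCC950 on unfused pig NLRP3 activated with nigericin in the same cells. If that is inhibited, the poor response belongs to your fusion. In mouse macrophages, tags that cluster NLRP3 into trigger-independent activity can cause resistance without any mutation, probably by loosening the closed state that MCC950 maintains. Earlier dosing does not fix it. That evidence is limited and may not extend to pigs.

To check, pretreat your fusion line for 30 minutes with MCC950 or, separately, RRx-001 at 0.1–0.5 µM, G5 at 0.3–1.25 µM, oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM. Add LPS and inducer, then measure IL-1β as a percentage of vehicle around 11 hours later. Mouse R258W provides an MCC950-sensitive control for that timing. Adjust doses to spare a trimerized pyrin domain, and test a Walker A mutant of the fusion.

Suppression by the other compounds, with an inactive mutant, would show that signaling remains NACHT-dependent. Pursue species differences only if unfused pig NLRP3 also resists a verified drug stock.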